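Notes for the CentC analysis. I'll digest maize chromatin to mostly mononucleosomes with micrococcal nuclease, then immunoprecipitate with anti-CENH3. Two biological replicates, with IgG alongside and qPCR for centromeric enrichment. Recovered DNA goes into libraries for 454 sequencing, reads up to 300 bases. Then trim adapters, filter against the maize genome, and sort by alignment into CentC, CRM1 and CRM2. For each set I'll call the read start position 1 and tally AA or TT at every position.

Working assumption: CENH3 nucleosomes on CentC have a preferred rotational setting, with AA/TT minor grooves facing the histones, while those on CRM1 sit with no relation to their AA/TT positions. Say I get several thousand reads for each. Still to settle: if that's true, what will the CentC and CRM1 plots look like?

I'll follow the DNA from the nuclease cut, since that defines position 1. Micrococcal nuclease prefers A/T-rich sites, so both sets will carry a distortion in their first few bases. Ragged trimming will blur the register, but cutting near the core favours exposed faces about one helical turn apart, so some phase should survive.

Immunoprecipitation leaves most non-CENH3 chromatin behind, and any carryover should mainly dilute the signal. End repair and adapter trimming largely preserve read starts, and 300 bases covers a whole core fragment. Genome filtering must retain multi-mapping reads, or I'll lose much of these repeats. Either strand will do because I count both AA and TT.

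Could library preparation or 454 sequencing create periodicity? Ligation bias is local to the ends, amplification bias mostly follows overall composition, and homopolymer errors slightly blur spacing. None supplies a ten-base rhythm, and a general artefact would appear in CRM1 too. More plausibly, sequence-biased cutting of a tandem repeat could align some AA/TT positions by itself. Digested naked DNA would measure that contribution, which matters for inferring positioning from the plot but doesn't reverse my prediction.

If the assumption holds, I expect CentC to show AA/TT peaks about every 10 bases across the protected length, probably uneven in height. CRM1 should be comparatively flat, apart from cleavage signatures at the ends. Several thousand reads give noise of roughly half a percentage point per position, enough to reveal an oscillation of a few points. Both plots will become noisy beyond roughly 150 bases as the inserts run out.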